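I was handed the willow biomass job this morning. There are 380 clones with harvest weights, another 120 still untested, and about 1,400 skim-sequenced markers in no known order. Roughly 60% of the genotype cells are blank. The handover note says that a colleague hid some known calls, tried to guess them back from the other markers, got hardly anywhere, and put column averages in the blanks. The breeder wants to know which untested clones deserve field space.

That check only measured genotype recovery. Even with median R² near zero, imputation could improve biomass prediction, perhaps because weak relationship signals accumulate over markers. Its edge over averages tends to be largest in tables this empty.

So I'll impute all 500 clones together by iterative random forest regression, leaving out the weights and keeping fractional genotypes. Then I'll run GBLUP on both versions, using the same repeated folds, and correlate predictions with held-out weights, overall and within families. A gain isn't guaranteed. Whichever table predicts biomass better gets to rank the clones.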